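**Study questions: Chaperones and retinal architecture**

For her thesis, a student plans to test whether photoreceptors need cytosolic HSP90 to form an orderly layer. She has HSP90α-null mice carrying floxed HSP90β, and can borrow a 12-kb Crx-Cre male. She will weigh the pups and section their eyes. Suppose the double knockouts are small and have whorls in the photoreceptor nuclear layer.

**1. Can she attribute the whorls to photoreceptors?**

She cannot, since this driver also recombines in pigment epithelium. Deletion outside the neural retina might explain them, as might earlier, broader or fuller deletion within it.

**2. What happens with the other Crx-Cre, the 219-kb BAC line?**

Double knockouts grow normally and have grossly intact early layers, yet most of their photoreceptors form no outer segments.

**3. How should she remove such a widely needed function?**

Because whole-retina blots miss the loss, she should plan on staining sections for HSP90β, and make her crosses with BAC-Crx-Cre.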